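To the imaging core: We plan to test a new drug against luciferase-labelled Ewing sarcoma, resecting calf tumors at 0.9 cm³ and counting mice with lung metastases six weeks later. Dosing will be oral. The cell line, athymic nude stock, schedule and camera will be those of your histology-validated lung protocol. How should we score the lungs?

Light would be quickest, though it reveals only deposits large enough to register. Any such added condition can hide real positives, as in NMR binding maps, where a sugar touching a protein goes unrecorded if its spectral lines broaden too much.

For lungs, the danger comes with a new host. In BALB/c nudes, Ewing metastases can stay common yet be too small to glow, so studies there should be scored and powered on histology. Laboratories differ on this, which is why each host needs checking.

Your host has that validation, with the same cells and schedule. Give luciferin, image the excised lungs at the protocol's settings, and compare the luminescent fractions.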